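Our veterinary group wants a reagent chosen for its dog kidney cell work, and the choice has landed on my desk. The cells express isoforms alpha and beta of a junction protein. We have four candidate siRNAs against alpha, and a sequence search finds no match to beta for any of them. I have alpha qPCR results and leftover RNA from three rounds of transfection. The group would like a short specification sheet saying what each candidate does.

Writing "beta unaffected" would be a guess. Even without a match, an siRNA can consistently drive a sibling isoform up or down, typically less far than its target, and each candidate may behave differently.

So the leftover RNA goes into beta assays for all four. My sheet will give alpha and beta as 2^(−ΔΔCt) against the non-targeting control, plus their ratio. Movement in beta won't disqualify a candidate, provided alpha drops both outright and relative to beta. If they sink about equally, I'll label that reagent a whole-gene knockdown.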